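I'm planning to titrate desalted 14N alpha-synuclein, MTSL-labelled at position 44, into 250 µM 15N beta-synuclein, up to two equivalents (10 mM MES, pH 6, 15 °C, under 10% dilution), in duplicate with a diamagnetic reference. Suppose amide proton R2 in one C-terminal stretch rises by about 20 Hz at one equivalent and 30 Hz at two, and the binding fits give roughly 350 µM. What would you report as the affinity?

My first reading is weak binding with a Kd near 350 µM, since the effect is localised and starts to bend over. Let me check that the numbers agree. With 250 µM beta-synuclein and that Kd, a 1:1 model allowing for ligand depletion gives about 33% bound at one equivalent and 51% at two. A bound-state enhancement near 60 Hz would then give about 20 and 30 Hz, just as you describe.

What could undo that? You're adding more nitroxide at each step, and random collisions increase relaxation without any binding. The diamagnetic reference wouldn't remove that contribution. But you reach only about 0.5 mM label, where I'd roughly expect a collisional background of 1 Hz or less, against your 30 Hz. It would also grow linearly and appear along most of the chain, whereas your signal is concentrated in one stretch. Desalting has removed free MTSL, too. So the background is far too small to explain this curve or shift the fit much.

The binding interpretation holds. I'd report a Kd of approximately 350 µM for the interaction of position-44-labelled alpha-synuclein with the beta-synuclein C-terminal region, measured by PRE titration with a 1:1 model in 10 mM MES, pH 6, at 15 °C. Give the uncertainty from the fits and duplicates, and keep the figure rounded, since the titration reaches about half saturation.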